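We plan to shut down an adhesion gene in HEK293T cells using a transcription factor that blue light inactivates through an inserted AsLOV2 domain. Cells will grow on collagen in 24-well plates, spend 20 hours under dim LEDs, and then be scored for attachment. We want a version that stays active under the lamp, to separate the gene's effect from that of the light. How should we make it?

You will be asking a small modification to give you no response at all, in an assay that adds up its signal for most of a day. Disabling one step often leaves some activity, and a cumulative readout can make that remainder large. Pharmacologists meet this with LDN-193189, an inhibitor that silences a receptor's response to one growth factor yet only weakens its response to another, possibly because a neighbouring receptor helps out.

Here the disabling change would normally be C450V, which prevents the light-induced bond to the flavin. If that mutant still turned your gene down, control cells would detach too, and you would blame the lamp for a real effect of the gene.

In overnight experiments, C450V can still switch about twentyfold where wild type switches about 150-fold. Make Q513L instead (full-length phototropin numbering), since it can abolish the response. Results differ between labs, so check yours. Run Q513L, the parent and the factor lacking AsLOV2 in light and darkness for the full 20 hours, measuring the gene's expression. Accept the mutant only if its dark/light ratio is near one and its output resembles the parent's in darkness.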